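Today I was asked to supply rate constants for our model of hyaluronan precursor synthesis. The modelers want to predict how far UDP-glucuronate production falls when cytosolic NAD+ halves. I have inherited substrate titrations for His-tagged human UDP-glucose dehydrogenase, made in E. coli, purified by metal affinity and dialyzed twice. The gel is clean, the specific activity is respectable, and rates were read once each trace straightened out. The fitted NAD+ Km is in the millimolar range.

These numbers come from an enzyme that folded among bacterial metabolites, and it holds on to one of them, UDP-4-keto-xylose. This UDP-xylose mimic occupies most subunits, stabilizes the inactive hexamer and stays through dialysis or gel filtration. That would explain why the traces needed time to straighten. Maximal turnover hardly suffers, so the specific activity tells me nothing about it.

If I pass along an NAD+ Km that is tenfold too high, the model will exaggerate the response to falling NAD+. The UDP-glucose Km could be roughly doubled too. Refitting cannot rescue this, so I need fresh protein.

I will load a cobalt column and run three washes to baseline, all in 50 mM Na/K phosphate, pH 7.8. The first contains 300 mM NaCl and 5 mM imidazole, the second 1 M NaCl, and the third 10% glycerol.

The decisive wash follows: **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. I must leave glycerol out because it complexes borate and lowers the pH. Twenty column volumes is my starting guess, but I will continue until the 260 nm peak has passed. Then I will elute with phosphate containing 300 mM imidazole and dialyze the imidazole away.

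To verify removal, I will scan an aliquot at about 7 mg/mL, boil it for one minute, cool it, centrifuge it and scan the supernatant. With absorbances normalized to 1 cm, molar nucleotide is supernatant A262/9,820, and molar subunits are (original A280 − supernatant A280)/50,600. A ratio appreciably above zero means more borate washing.

Next I will follow 340 nm, ideally by stopped flow, using 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. There should be no lag, and five minutes of preincubation with 1 µM UDP-xylose should bring one back.

Only then will I repeat the titrations, fitting the Hill equation to allow for mild negative cooperativity with NAD+, and send the modelers their constants.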